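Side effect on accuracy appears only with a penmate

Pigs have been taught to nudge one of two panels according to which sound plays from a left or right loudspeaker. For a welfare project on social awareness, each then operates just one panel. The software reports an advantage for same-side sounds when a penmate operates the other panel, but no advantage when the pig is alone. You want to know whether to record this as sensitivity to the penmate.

This pattern can arise when a pig, previously required to choose on every trial, simply nudges whichever panel remains. On a balanced schedule it gets half of each trial type right, so the solo difference must vanish.

Open the raw log and compare nudging rates for the assigned and unassigned sounds. A clearly higher assigned rate indicates selective withholding. If both are almost 100%, train with centrally played sounds, feeding for correct waiting as well as correct nudging, and collect both conditions again. The advantage may then occur without the penmate. Results elsewhere vary, so verify this in your herd.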